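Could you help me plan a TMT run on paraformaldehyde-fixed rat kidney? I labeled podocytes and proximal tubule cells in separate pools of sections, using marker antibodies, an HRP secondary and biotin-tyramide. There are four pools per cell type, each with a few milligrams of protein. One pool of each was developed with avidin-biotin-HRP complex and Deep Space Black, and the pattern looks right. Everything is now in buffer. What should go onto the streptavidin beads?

Use all eight pools. The black ones may look spent, but such tissue remains usable after hot SDS lysis, probably because avidin denatures and releases the biotin. Omitting them widens your confidence intervals by about 30%.

Sonicate each pool separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then heat at 99 °C for an hour. Capture at 2% SDS and give each its own channel. Evidence is limited to mouse brain, so confirm that stained pools cluster with their cell type. If they shift consistently beyond unstained scatter, model staining or exclude them.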